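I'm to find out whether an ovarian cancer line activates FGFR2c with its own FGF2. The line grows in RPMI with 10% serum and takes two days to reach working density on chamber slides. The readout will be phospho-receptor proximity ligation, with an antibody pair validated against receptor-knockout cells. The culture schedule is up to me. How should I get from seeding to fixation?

Most people would worry first about nonspecific spots, but the knockout validation covers that.

What concerns me is that I want spontaneous behaviour from cells that I must first condition for an assay. They will respond to that conditioning, and I could take the response for their usual state. In cotton seedlings, the bacteria used to deliver reporter genes also switch on wound responses, so apparently normal gene activity can be a product of the delivery.

My own habitual intervention would be a night of serum starvation. If these cells need serum to produce FGF2, I would turn their loop off and then declare it absent.

In endometrial cancer cells, starvation can reduce FGF2 and, probably as a result, conceal receptor self-activation, while added FGF2 works well. For an ovarian line that is only a suspicion, particularly as other labs find that some FGF loops carry on without serum. To settle it, I'll grow to 60–70% confluence, wash, and give the main wells fresh 10% serum and comparison wells 0.5% for 16 hours. Each set gets a final 30 minutes with vehicle, 10 ng/mL FGF2, 300 nM infigratinib to inhibit the receptor, or both. I'll stain for endogenous FGF2 under both conditions, and rely on low serum only if the ligand holds up.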